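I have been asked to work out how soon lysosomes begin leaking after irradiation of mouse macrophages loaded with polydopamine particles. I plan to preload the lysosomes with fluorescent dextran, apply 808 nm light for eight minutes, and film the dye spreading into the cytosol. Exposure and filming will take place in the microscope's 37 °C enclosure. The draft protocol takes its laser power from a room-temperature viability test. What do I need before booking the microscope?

The power is to be chosen at room temperature but used at 37 °C, and that mismatch needs attention first. In some mouse glioma and melanoma cultures, that change turns an 808 nm exposure that spares viability into one that harms cells containing no particles. I don't know that macrophages on our microscope will do the same, but it is reason enough to look. Dying cells can develop leaky lysosomes, so I could end up carefully timing something that has little to do with polydopamine.

Could I just put a probe in a dish on the bench? No. For those tumour cultures, a bench rise of roughly 2 °C goes with a power that is damaging in the warm. I need the cells' own response in our enclosure.

I'll begin by plating particle-free macrophages in the actual imaging dishes, with the intended density, medium volume and dextran loading. I'll let them settle at 37 °C and fix the spot size and dish position.

Next, I'll give replicate dishes the full eight minutes at a series of powers. About a tenth of the draft setting seems worth trying as the bottom of the range. I won't copy wattages used for 96-well plates, since our optics and heater differ. Matched dishes will spend equally long in the enclosure with the laser off.

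At 24 hours I'll measure viability in the illuminated area and count the cells too, because the remaining cells could look healthy after others have detached. I'll choose a power below the first decline, and repeat the series for any second line. The draft setting stays only if both measures match the unirradiated dishes and do so again on a repeat.

Each filming session will include laser-only cells and loaded, unirradiated cells on the same imaging schedule. I'll book the first session for the power series and start timing leakage once that has fixed the setting.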